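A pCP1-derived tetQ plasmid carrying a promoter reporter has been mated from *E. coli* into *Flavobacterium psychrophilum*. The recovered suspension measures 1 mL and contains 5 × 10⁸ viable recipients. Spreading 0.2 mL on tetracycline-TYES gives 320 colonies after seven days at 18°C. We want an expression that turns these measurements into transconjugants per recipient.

**Step 1. Identify the sources of colonies.** Let R be total viable recipients, p the fraction plated and f the transfer frequency. Transconjugants contribute fpR colonies. Recipients that grow without plasmid contribute B, so the expected count is C = fpR + B.

**Step 2. Examine the obvious estimate.** Taking C/(pR) gives 3.2 × 10⁻⁶, but assumes that B is zero. On tetracycline-TYES, B can reach hundreds by days 6–7. Anywhere from none to all of our 320 colonies could therefore be real. Donor counterselection cannot lower B, which consists of recipients.

**Step 3. Measure B.** A plasmid-free donor sets f to zero. Run that mating in parallel, matching donor strain, cell numbers, plate batch and incubation. If its count approaches C, subtraction leaves mostly plate-to-plate noise.

**Step 4. Make B negligible.** This step matters most. Replace the tetQ coding sequence with aac(6′)-aph(2″), preserving the expression signals, and repeat both matings on 10 µg/mL gentamicin. Expect transconjugants in about 3–4 days and no control colonies. Score daily and pick while the control is blank.

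**Step 5. Estimate the real fraction.** Restreak n random colonies beside the parent and extract plasmid, since PCR from the original plate can detect donor DNA. If k are confirmed, q = k/n. When k is zero, the 95% upper limit on the real fraction is about 3/n.

**Step 6. Solve.** The real colonies number Cq = fpR, so

**f = Cq / (pR).**

All four inputs must come from the same mating. Our original plate has no measured q and so supplies no frequency yet.

Changing the marker lowers B, which does not imply that it raises f. Support for the change is limited to one strain and medium, so check it through Step 3. Where tetracycline gives a blank control and confirmed colonies, it serves equally well in this formula.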